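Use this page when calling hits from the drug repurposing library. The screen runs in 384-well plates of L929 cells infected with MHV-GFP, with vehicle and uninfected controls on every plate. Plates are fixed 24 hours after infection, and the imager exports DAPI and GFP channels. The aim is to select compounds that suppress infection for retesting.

1. Measure GFP area and count nuclei, keeping large clumps because they may be fused cells.
2. Detect syncytia by grouping closely spaced nuclei in DAPI alone. Dying syncytia can lose GFP yet stay attached, so a score requiring GFP labels them uninfected.
3. Check distance and size cutoffs against hand-marked syncytia and equally dense uninfected wells, so that crowding is not scored as fusion.
4. Report syncytia, GFP area and cell number together. Retest compounds that lower the first two and preserve the third, since low GFP alone can mean advanced infection.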